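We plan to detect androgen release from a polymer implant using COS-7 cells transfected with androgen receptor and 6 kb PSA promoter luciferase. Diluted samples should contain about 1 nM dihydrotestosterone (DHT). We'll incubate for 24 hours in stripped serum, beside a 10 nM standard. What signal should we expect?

Your standard shows that a strong input is detectable, but weaker inputs can drop below a detector's threshold altogether. In mouse brains, an inherited fluorescent label can display one nerve pathway and miss another, probably because sparse fibres are too faint. Your samples could be that second pathway, making a working implant appear to release nothing.

Be prepared for only one- to twofold induction. Although DHT binds tightly, PSA can make nearly its whole climb to the 10 nM signal above 1 nM. Sensitivity depends on the promoter, and one with tandem response elements responds well at 1 nM. Not every lab finds this, so run 0.1, 1, 3 and 10 nM standards on both, and use the reporter that clearly separates 1 nM from vehicle.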